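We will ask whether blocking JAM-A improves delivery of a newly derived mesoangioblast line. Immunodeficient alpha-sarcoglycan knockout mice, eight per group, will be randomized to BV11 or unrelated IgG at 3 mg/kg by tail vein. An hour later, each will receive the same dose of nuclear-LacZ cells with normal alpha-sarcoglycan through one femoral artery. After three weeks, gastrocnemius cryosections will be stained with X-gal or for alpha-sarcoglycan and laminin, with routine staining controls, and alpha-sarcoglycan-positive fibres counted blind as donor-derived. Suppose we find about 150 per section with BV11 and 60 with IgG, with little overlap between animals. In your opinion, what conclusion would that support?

The interpretation depends first on whether a positive fibre really indicates donor contribution. In dystrophin-deficient mdx mice, spontaneous revertant fibres complicate such counts because exon skipping can restore the protein. An alpha-sarcoglycan knockout has no comparable recognized background, so properly controlled sarcolemmal staining is good evidence of donor-derived protein. Any residual background would also have to differ between randomized groups by about 90 fibres per section to explain the result, which is implausible. X-gal-positive nuclei provide independent support, although their numbers need not match the fibre counts, because protein spreads along a fibre beyond the section containing the donor nucleus.

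A second question is whether more positive fibres means that more cells crossed the vessel wall. A three-week count combines arrival, survival, proliferation and fusion. Blocking JAM-A can also alter leukocyte traffic, which persists in immunodeficient mice, and circulating antibody could reach the donor cells if they express a form of JAM-A that it recognizes. Such effects might contribute, but an antibody against an endothelial junction protein, given an hour before arterial infusion, is well placed to act on extravasation. These alternatives limit how precisely the mechanism can be stated, without undermining the benefit of treatment. The unrelated IgG accounts for the injection and general antibody exposure.

The result would support the conclusion that BV11 pretreatment improves engraftment of this mesoangioblast line after intra-arterial delivery, giving about 2.5 times as many alpha-sarcoglycan-expressing gastrocnemius fibres at three weeks. Enhanced passage across the endothelium following JAM-A blockade is the likeliest explanation. Counting extravascular donor cells within the first day would test that step directly, while a claim of improved muscle function would need its own measurements.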